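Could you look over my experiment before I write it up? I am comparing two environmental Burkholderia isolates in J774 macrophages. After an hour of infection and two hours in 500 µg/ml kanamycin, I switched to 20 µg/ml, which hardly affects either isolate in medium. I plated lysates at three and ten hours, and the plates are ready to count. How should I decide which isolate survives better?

A ranking from these plates could mistake kanamycin sensitivity for poor survival. Macrophages take up the drug by pinocytosis, and over seven hours even your low dose can reduce intracellular counts. Unequal sensitivity can create an entire strain difference, and no established correction removes it.

Repeat the infection with no antibiotic after hour three. First use kill curves to find the lowest dose that clears both isolates within two hours. After that treatment, rinse three times with warm drug-free medium, using 1 ml per well in a 24-well plate. Harvest the baseline and give the remaining wells 500 µl of complete medium, also free of penicillin and streptomycin.

Plate supernatants immediately, midway and at hour ten. Then inspect, wash and lyse the monolayers, and divide final by baseline colony counts. Supernatant totals should be small relative to lysate totals. Otherwise, wash better, refresh the medium or stop sooner.

Include some wells under your old conditions. If the more sensitive isolate falls behind only there, attribute that gap to the drug.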